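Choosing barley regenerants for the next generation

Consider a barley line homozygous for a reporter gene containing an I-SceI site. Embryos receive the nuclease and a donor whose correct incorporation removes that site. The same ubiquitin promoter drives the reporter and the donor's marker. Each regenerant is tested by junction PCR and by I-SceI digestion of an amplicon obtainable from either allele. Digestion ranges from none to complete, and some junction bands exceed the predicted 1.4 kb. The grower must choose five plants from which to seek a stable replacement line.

First choice goes to plants whose amplicon resists digestion completely and which give a junction of any size. Loss of both sites probably indicates strong, early cutting, sometimes with one allele replaced and the other mutated. An oversized junction is acceptable because a real event may be repaired by end joining on that side and homologous recombination on the other.

Half digestion with a 1.4 kb junction is less promising than it appears. A donor carrying the target's promoter can recombine to build that junction and then integrate randomly. Chimerism and ectopic targeting also imitate a heterozygote.

Check the primers against the entire construct, confirm that starting-line product digests fully, and score cut signal divided by total signal. Advance junction-positive plants near 0% first, use those near 50% to fill gaps, and leave the rest until last. Self them and screen about twelve offspring each for individuals with the junction and only the donor-derived allele. Verify both ends by DNA blotting and long-range PCR.

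This order rests on little evidence, and end joining alone can produce resistance, so progeny testing remains essential.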